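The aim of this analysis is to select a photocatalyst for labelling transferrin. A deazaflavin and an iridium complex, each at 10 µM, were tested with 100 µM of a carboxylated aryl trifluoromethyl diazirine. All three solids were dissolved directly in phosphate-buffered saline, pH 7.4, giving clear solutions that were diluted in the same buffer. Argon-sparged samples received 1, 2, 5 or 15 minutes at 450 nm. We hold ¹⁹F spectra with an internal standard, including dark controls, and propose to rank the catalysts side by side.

A shared solvent biases this kind of ranking when it is rich in DMSO, usually to accommodate a hydrophobic iridium complex. Illuminated deazaflavin then produces dimethyl sulfone and decomposes more quickly, which depresses its apparent activity. Here every component dissolved in buffer and no DMSO was introduced. The medium also matches the intended application, so the direct comparison will proceed as proposed.

For each spectrum, we will divide the diazirine integral by the internal standard's integral to obtain R. The corresponding dark control supplies R₀, and percentage conversion is 100 × (1 − R/R₀). We will plot this against exposure and rank the catalysts at times when the reactions are still incomplete. If both have finished by the first point, we will report that these data do not distinguish them.

No additional solvent series or correction is needed. The choice will be confirmed on transferrin in aerated buffer, since probe consumption alone does not show how much label reaches the protein.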